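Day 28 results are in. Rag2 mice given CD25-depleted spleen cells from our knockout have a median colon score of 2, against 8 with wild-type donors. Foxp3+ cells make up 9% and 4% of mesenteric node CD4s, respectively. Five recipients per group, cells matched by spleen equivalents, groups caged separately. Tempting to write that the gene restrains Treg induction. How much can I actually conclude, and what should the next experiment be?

You can conclude that recipients of the knockout preparation had less colitis, but not that the gene restrains Treg induction. First check the CD4 and B cell numbers injected, since spleen equivalents may deliver different doses. A larger knockout spleen could explain both results: around 40 million depleted splenocytes can protect where 20 million cause colitis, because a large conventional CD4 pool, with B cells and residual Foxp3+ cells, rebuilds Tregs. Also, cage is confounded with genotype, and those residual Foxp3+ cells can expand without any induction. The 9% could also reflect fewer effectors, so calculate absolute counts.

Next, transfer 400,000 sorted CD4+ CD45RBhigh Foxp3-reporter-negative cells from littermate donors. Without a reporter, sort CD25-negative naive cells and stain an aliquot for Foxp3. Use eight to ten recipients per group, mixed within cages, and count Tregs and effectors in nodes and colon at two weeks and endpoint. If your original doses differed, add depleted splenocytes from each genotype matched at 3 and 6 million CD4 cells, since the protective threshold may vary by facility.

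Include a 1:1 congenically marked cotransfer. Greater Foxp3 acquisition by knockout cells in the same host, backed by an in vitro TGF-beta titration, would support your claim.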